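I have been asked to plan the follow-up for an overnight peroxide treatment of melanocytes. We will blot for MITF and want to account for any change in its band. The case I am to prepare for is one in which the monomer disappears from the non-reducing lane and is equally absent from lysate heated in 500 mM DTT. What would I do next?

I would worry about overlooked monomer if the band vanished without reductant and came back with it. That pattern calls for reducing the lane after separation. Here, though, strong DTT brings nothing back, and both reversibly hidden monomer and extracted disulfide complexes should have reappeared. I can treat this as an ordinary shortage of MITF in the lysate. After confirming equal loading, I will blot the solubilized pellet to check extraction, measure MITF mRNA to check expression, and add a proteasome inhibitor to test for degradation.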